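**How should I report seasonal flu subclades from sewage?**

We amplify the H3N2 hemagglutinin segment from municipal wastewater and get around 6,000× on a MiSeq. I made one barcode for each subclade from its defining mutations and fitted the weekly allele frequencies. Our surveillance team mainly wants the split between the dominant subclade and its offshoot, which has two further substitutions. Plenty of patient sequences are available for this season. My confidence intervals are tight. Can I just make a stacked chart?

Your split rests on just two substitutions, with one idealized sequence representing each side. Actual flu viruses carry further changes, and some in the parent group may share one of those two. The solver can then move abundance across the boundary. Tight intervals only show that the same references give the same answer repeatedly, and more reads will not repair them.

Fit haplotypes before charting. Obtain a complete, subclade-labeled mutation-annotated hemagglutinin tree that includes this season's sequences and inferred ancestors. Pass it to WEPP with your reads, primer coordinates and matching segment reference. It uses read placements to shortlist sequences, fits their proportions, and repeatedly merges rare candidates and tries nearby ones. Sum the final proportions into mutually exclusive subclades.

Where sequences from both subclades look identical over your covered sites, chart those subclades together. Examine well-covered alleles that remain badly fitted, since the tree may lack local variants.

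I would not assume a particular gain for flu, as the evidence is thin. Simulate reads from known blends of real patient sequences and see how well each approach recovers your split.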